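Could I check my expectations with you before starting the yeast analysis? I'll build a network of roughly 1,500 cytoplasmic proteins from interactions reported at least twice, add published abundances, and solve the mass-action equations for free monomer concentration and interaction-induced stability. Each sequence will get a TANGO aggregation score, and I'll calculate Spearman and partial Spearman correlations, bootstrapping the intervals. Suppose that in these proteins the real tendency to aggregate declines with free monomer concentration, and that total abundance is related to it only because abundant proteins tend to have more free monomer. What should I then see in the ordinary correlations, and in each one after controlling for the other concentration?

The supposition describes a chain in which total abundance predicts free monomer concentration, which in turn predicts aggregation tendency. For an approximately linear relationship among ranks, the correlation between abundance and aggregation is then the product of the two links. As a rough illustration, links of 0.8 and −0.25 give −0.20. Controlling for free monomer reduces that to zero, whereas controlling for abundance leaves the free monomer correlation at about −0.15.

One question is whether TANGO can carry this pattern. It was developed and tested largely on short peptides, whose aggregating segments are accessible to solvent, while folded proteins bury many such segments. It therefore reports a sequence's potential to aggregate when exposed. That makes it an imperfect measure, but soluble cytoplasmic proteins are a reasonable application, and they largely avoid the transmembrane segments that would dominate the scores. Errors unrelated to concentration would weaken the correlations without changing their order. Summed scores also grow with length, which is related to abundance, so length is worth including as a covariate. To reverse the pattern, however, the scoring bias would have to track abundance independently of free monomer and rival the real signal. Nothing given suggests a bias that strong.

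Another question is whether the concentrations can be separated. Free monomer is calculated from abundance, so the two will be strongly correlated, and errors in the binding model could leave a small residual association with abundance. However, variation in partners should give substantially different free fractions, and 1,500 proteins give a rough 95% uncertainty of ±0.05, enough to resolve a modest partial correlation.

Both ordinary correlations should therefore be negative, with the one for free monomer stronger. After controlling for total abundance, the free monomer correlation should remain negative, though probably smaller. After controlling for free monomer, the abundance correlation should fall to approximately zero, with an interval likely to include zero.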